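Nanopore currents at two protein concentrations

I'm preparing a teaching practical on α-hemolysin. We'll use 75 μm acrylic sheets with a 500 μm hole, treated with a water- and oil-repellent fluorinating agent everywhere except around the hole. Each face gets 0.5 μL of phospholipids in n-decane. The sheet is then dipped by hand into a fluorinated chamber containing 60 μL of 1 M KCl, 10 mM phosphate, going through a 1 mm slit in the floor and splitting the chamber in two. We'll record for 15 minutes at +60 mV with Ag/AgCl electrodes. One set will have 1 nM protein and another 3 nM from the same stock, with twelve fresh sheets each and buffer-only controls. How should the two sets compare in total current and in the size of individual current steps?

I'll begin with what a single step represents. An α-hemolysin pore has a conductance of roughly 1 nS in 1 M KCl, so at +60 mV I expect about 50–60 pA per insertion. That depends on pore geometry, salt and voltage, none of which changes between the sets. Protein concentration affects how often pores appear.

My first worry is that a 75 μm sheet in a 1 mm slit leaves wide gaps. A continuous bridge of salt solution would bypass the membrane and could easily swamp picoampere steps. But would water enter those gaps? Both the chamber and the sheet are fluorinated, so capillary pressure opposes entry. For a gap of about half a millimetre, I roughly estimate a barrier of around a hundred pascals, against a few tens from such a shallow droplet. The non-wetting surfaces should therefore keep the halves apart. An occasional bad insertion would show as a large or off-scale current from the outset, which is easy to recognise and reject, and the buffer controls will show how often that happens.

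I also wonder whether the totals will scale neatly. Pores must assemble from seven subunits, insertion is random, and the area of thinned bilayer will vary between hand-dipped sheets. These effects could make individual recordings overlap and the ratio depart from three. They are unlikely to erase a threefold concentration difference across twelve sheets per set.

So I expect the 3 nM set to show more frequent steps, usually an earlier first insertion, and a larger average total current at 15 minutes, though not necessarily exactly three times larger. Individual steps should be the same size in both sets, roughly 50–60 pA, while buffer controls stay near baseline. Dividing the baseline-corrected current by the step size will give students the approximate number of open pores.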